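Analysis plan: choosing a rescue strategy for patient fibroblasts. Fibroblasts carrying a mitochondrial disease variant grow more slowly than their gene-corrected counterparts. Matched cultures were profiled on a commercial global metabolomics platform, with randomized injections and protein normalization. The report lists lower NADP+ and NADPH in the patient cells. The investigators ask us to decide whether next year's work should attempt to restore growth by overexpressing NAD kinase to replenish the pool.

The proposed rescue assumes a depleted pool, so we will establish that first. General-purpose processing lets NADP+ and NADPH degrade and interconvert. If genotype alters extract chemistry, losses or ion suppression may differ enough to reverse the comparison, regardless of randomization. Evidence on the frequency of such reversals is sparse.

1. We will review nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in the existing report. Conflicts will be flagged, but consistency will not waive remeasurement.

2. We will grow five new cultures per genotype, plus parallel protein wells. Archived extracts cannot reveal what they have lost.

3. Immediately after medium removal, cells will receive cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. After three minutes on ice, we will neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL. This timing is critical, because acid halts enzymes but progressively destroys NADPH.

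4. Extracts will be centrifuged cold and quantified that day by targeted LC-MS, using separate fresh calibration curves and isotope-labeled standards added at extraction.

5. Spare wells of each genotype will receive solvent spiked with one form at a time. We will monitor conversion and calculate recovery as (spiked result − unspiked result) / amount added. Any recovery gap between genotypes must be well below the claimed effect.

6. The endpoint will be (moles NADP+ + moles NADPH) / protein. We will show replicates, both forms, and the fold change with its confidence interval. This validated result will supersede the commercial one, with any disagreement disclosed.

7. If the assays conflict, we will seek corroboration by introducing the variant into healthy cells. If the pentose phosphate pathway is implicated, overnight [1,2-13C]glucose labeling will provide the natural-abundance-corrected lactate M+1/M+2 ratio, which informs on NADPH production but not pool size.

We will recommend the rescue on these grounds only if depletion is confirmed.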